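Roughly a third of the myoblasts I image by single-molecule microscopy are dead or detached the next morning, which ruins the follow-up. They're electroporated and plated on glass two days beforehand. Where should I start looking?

My first suspect is phototoxicity. Compare imaged cells, unilluminated cells in the same dish, and a dish left in the incubator.

- If only imaged cells die, cut the 405 nm light first, if you use it, then shorten recordings and use TIRF or inclined illumination.
- If the whole imaged dish suffers, check temperature, pH and evaporation. Omit oxygen scavengers and thiols, and return cells promptly to warm growth medium.
- If the incubator dish suffers too, coat the glass with laminin or fibronectin at about 10 µg/ml. If untransfected cells fare better, halve the DNA, use an endotoxin-free prep or soften the pulse.

Myoblasts can migrate out of a field overnight, so use gridded dishes and scan nearby before scoring a missing cell as lost.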